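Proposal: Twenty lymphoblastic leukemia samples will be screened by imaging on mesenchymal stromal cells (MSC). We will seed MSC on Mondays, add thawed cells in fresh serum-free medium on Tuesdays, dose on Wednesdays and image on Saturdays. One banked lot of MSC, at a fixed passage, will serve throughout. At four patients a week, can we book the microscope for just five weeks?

Review: Feeder drift is the obvious concern, but the fixed lot and passage answer it.

The timetable assumes that an attached layer will always tolerate the arrival of other cells in new medium. Sometimes it peels away instead, for unexplained reasons, and the images become uncountable. Lymphoblastic samples can do this to MSC, so five weeks could leave some patients with unreliable potencies and no slot for a repeat.

Fresh-medium addition risks detachment, which MSC-conditioned medium appears to reduce without evidently changing drug responses. Build it into the calendar. Seed separate dishes on the preceding Wednesday. On Saturday, at about 70% confluence, rinse them and switch to screening medium. On Tuesday, centrifuge that medium and immediately suspend the leukemia cells in it, adding them to the existing well contents as one third of the final volume. Inspect before dosing and at readout, and book a sixth week to repeat screens with strong detachment.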